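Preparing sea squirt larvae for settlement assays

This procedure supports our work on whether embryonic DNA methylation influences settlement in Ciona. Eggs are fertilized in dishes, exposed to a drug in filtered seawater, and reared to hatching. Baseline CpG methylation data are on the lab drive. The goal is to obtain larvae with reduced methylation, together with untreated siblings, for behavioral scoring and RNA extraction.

1. Split at least three independent crosses among several inhibitors and matched solvent controls. Include 5 µM GSK-3484862 and 10, 25, 50 and 100 µM zebularine. Comparing compounds matters most, because cytidine analogs that work in mammalian cultures can poison invertebrate embryos while barely demethylating them. Even a relative's protocol may fail.

2. Record cleavage, gastrulation, survival and larval form. Tally disorganized embryos apart from small, patterned larvae, since the latter may still be usable.

3. Run shallow enzymatic methyl sequencing with conversion controls, because appearance cannot reveal demethylation. Divide methylated CpG calls by total CpG calls, and subtract each treated value from its sibling control.

4. Adopt the lowest dose that consistently reduces methylation and leaves gastrulation and the body plan intact. A few percent may be all that is achievable.

5. Prepare roughly 8(s/d)² + 2 crosses, where d is the mean paired loss and s is the standard deviation of those losses. This gives about 80% power to confirm demethylation.

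6. Seek genetic support before attributing altered settlement to methylation, since toxicity also changes behavior.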